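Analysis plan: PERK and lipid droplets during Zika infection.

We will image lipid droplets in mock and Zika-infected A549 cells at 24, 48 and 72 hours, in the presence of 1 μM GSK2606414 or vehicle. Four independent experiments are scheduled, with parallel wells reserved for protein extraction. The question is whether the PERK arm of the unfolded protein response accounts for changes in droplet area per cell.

The natural first check is to confirm at 24 hours that PERK's slower band has disappeared. That would overstate selectivity, because in this system the drug leaves IRE1α phosphorylation intact then and partially reduces it at 48 and 72 hours. This expectation rests on limited evidence, so we will verify it.

Every imaging time will have a blot for PERK, phospho-IRE1α, total IRE1α and a loading control, including tunicamycin controls with and without inhibitor. Late absence of ATF4 or spliced XBP1 will carry no weight, since both wane while the sensors remain phosphorylated.

With R defined as phosphorylated divided by total IRE1α, percent inhibition will be 100 × (1 − R with inhibitor / R with vehicle). We will apply paired tests to log ratios at each time and plot totals separately.

A change will trigger a titration reading both sensors, although we do not expect it to separate them. Wherever both remain affected, we will say so and assign droplet changes to PERK only if PERK depletion or an unrelated inhibitor reproduces them.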